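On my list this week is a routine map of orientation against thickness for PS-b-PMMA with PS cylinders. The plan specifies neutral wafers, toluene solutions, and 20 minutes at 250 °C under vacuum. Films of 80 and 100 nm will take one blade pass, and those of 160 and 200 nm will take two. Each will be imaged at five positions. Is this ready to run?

Oxidation is what most people would query at that temperature, but the vacuum deals with it.

I'm less comfortable that the method of construction changes halfway along the series. A stack may behave according to the size of its parts if each part organises before material crosses between them. Further heating needn't undo this, since the organisation itself impedes movement.

My thicker samples contain a buried boundary, and their halves probably microphase-separate before it heals. At 160 nm, PS cylinders stand up in one coat but lie down in two. My map could therefore show a switch to horizontal order, and I'd report a thickness limit that really belongs to recoating.

The plan needs changing, because successive coats can hold a different orientation from a single equally thick coat through the whole anneal. I'll make all four thicknesses in one pass each, starting within 1–3 wt% and 15–35 mm/s. The double coats will become a separate series, with thickness measured after each pass. I'll interpret each against both its thin constituent layer and its full-thickness counterpart, using cross-sections to see how the halves meet.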